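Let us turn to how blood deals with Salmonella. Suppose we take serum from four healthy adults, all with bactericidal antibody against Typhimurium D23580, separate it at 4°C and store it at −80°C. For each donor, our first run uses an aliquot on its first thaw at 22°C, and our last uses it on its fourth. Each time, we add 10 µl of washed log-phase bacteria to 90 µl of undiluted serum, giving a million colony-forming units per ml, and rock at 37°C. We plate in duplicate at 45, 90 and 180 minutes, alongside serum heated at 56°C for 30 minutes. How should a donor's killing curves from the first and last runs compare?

Colony counts tell me how many bacteria survive, which here depends on antibody directing complement onto them. Antibody tolerates a few thaws well, so my question is whether three extra cycles cost enough complement to slow killing. Complement is labile, but brief thaws at 22°C with storage at −80°C usually cause only modest functional loss. At 90% serum and a million bacteria per ml, there should be reserve, and activity would probably need to fall by half or more to change the curve substantially. Hours left on the bench would worry me more than the thaws.

Could something else mimic preserved killing? Antibody-mediated clumping can lower colony counts, but it should also occur in heated serum, where antibody survives. If complement had really failed, the fourth-thaw curve would resemble that control and rise, which would be easy to see.

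I therefore expect each donor's first and last curves to be essentially superimposable within assay variation. Both should fall progressively, by roughly one to three logs at 180 minutes depending on the donor, while counts in heated serum rise. Any slight lag would most likely show at 45 minutes.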